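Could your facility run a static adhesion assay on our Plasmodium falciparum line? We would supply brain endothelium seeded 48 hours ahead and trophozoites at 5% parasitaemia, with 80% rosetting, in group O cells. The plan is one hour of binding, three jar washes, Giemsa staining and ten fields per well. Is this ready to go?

One detail matters before we schedule it: most of the cells being tested already have binding partners. An assay sees only the sites left available, so occupied material tends to read low. In flow cytometry, the receptor Siglec-1 is undercounted by one antibody because it is bound to sugars on its own cell.

Your rosettes probably screen the parasite adhesin from the endothelium, and we could send you a false negative. Purifying the trophozoites would merely exchange rosettes for clumps of infected cells.

Please send synchronised, unpurified rings, so that they reach the monolayer before rosettes appear. We would coculture them overnight at 5% parasitaemia and 1% haematocrit without heparin. Because other groups have had mixed results, send trophozoites too, and check whether the early start helps your line. Jar washes can strip off these weakly held cells, so both slides should instead spend 30 minutes inverted on supports in warm, bicarbonate-free RPMI, pH 7.2.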